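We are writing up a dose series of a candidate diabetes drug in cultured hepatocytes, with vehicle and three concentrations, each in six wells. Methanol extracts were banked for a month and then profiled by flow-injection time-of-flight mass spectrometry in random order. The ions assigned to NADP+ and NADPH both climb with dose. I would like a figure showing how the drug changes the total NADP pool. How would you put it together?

Flow-injection signals come from whatever survived in the banked extract, ionized together with everything else in it. NADP+ and NADPH degrade and interconvert during ordinary handling. If the drug changes extract chemistry, losses and ion suppression can follow dose too, producing a smooth trend in the wrong direction. The frequency of such reversals is not established, so check yours with new cells. Calibration cannot repair the banked samples.

1. Inspect nicotinamide riboside, pentose phosphate intermediates and products of NADP-dependent reactions. Conflicting trends are a warning, but continue even if they fit.

2. Prepare about five fresh wells per dose and vehicle, with extras for protein and spikes.

3. Take off the medium and immediately add cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid. Leave about three minutes on ice, then add roughly 9 µL of 15% ammonium bicarbonate per 100 µL. Take particular care here, because acid stops enzymes but gradually destroys NADPH. Spin cold and analyze that day.

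4. Use targeted LC-MS with a separate, fresh calibration curve for each form, ideally adding isotope-labeled standards at extraction.

5. For every group, spike each form separately into the solvent for spare wells. Recovery is (spiked result − unspiked result) / amount added. Look for conversion to the other form. Recovery must differ between groups by much less than the claimed effect.

6. Calculate (moles NADP+ + moles NADPH) / protein. Plot individual wells, both forms, and fold changes over vehicle with confidence intervals. This is your figure. If it contradicts the screen, use the validated result and disclose the disagreement.

7. Corroborate a disputed result. If the pentose phosphate pathway is implicated, label overnight with [1,2-13C]glucose. Lactate M+1/M+2, corrected for natural abundance, approximates oxidative pathway flux relative to glycolysis. It informs on NADPH production without measuring pool size. If feasible, test whether pushing the drug's target the opposite way reverses the effect.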